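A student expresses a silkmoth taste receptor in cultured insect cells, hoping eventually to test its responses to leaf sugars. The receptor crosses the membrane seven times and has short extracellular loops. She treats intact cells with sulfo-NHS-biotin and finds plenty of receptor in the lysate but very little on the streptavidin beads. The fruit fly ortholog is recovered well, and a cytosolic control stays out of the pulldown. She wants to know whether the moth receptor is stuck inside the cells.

A biotinylation band reflects surface abundance multiplied by how readily the protein's outside amines react.

**1. Do her controls establish retention?**

No. They show that the reagent works and the cells are intact. Even close orthologs can differ in labeling, so a delivered receptor could be missed.

**2. What should she check first?**

She should model her exact construct, discounting extracellular lysines that are buried, salt-bridged or near the membrane. Predictions are uncertain, so a known surface-localized version must also label well above an ER-retained one.

**3. What if she cannot establish that it labels?**

She should coexpress a C-terminal mCherry fusion with EGFP-CAAX, alongside surface-targeted and retained controls. Using blindly chosen confocal sections and constant settings, she calculates a Manders coefficient per cell: marker intensity where both channels exceed threshold, over all above-threshold marker intensity. She then compares means across independent transfections. Overlap reveals large differences without proving insertion, so she confirms by blotting isolated plasma membranes, normalizing to Na/K-ATPase and checking the retained control and an ER marker.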